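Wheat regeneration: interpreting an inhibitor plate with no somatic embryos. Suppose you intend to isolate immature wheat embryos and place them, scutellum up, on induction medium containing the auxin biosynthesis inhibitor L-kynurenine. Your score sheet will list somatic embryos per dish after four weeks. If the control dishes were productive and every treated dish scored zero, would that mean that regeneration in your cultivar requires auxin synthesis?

That result would be inconclusive until you knew whether the treated explants were alive. Dead tissue yields no embryos, whatever killed it, and productive controls cannot vouch for survival on the inhibitor.

The problem is known in Arabidopsis, where bent-cotyledon Columbia embryos on B5 medium all die if placed on another auxin biosynthesis inhibitor, yucasin, straight after dissection. The early exposure is probably what kills them. Allowed one day without it, they survive well enough to assay. Wheat on kynurenine may behave differently, so check as follows.

1. Inspect any treated dishes you have. If the explants are alive and growing at scoring, the zero shows reduced embryo formation and you can keep your schedule. If they are dead, or their condition is unknown, continue.
2. Divide one fresh batch three ways. Give one group the working dose from isolation, another the same dose from day 1, and the last matched solvent throughout. Hold the delayed group on your usual induction medium without inhibitor for its first day.
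3. Transfer every group to fresh dishes on day 1, so that all receive equal handling.
4. Count living explants after a week. Look for swelling and new callus, as healthy wheat tissue can be pale.
5. Record survival again beside the four-week embryo count.

Let the pattern of survival determine the next run. If only the immediately treated group dies, adopt the one-day preculture. If both inhibitor groups die, a day is not enough under your conditions, so lower the dose or prepare fresh stock. If the solvent group dies as well, examine your handling, medium and solvent. If all three survive, you can treat from isolation at that dose.

Once you have living, growing explants on the inhibitor, compare them with the matched control and report a low or zero count as reduced embryo formation.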